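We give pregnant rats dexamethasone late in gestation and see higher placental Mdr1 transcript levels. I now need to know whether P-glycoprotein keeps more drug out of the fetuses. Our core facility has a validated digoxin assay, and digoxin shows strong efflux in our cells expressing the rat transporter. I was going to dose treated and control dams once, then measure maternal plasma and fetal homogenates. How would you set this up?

Your rats, like mice, have two syncytiotrophoblast layers joined by gap junctions. In mice, P-gp lies on the apical membrane of the fetal-side layer, and narrow drugs that cross membranes poorly appear to pass from cytoplasm to cytoplasm without meeting it. Digoxin fits that description, so efflux in your cultures cannot validate it for placenta. The bypass is inferred in mice, and you will need to check the probe's response in rats.

1. Start with paclitaxel. It is lipophilic, and its minimal projection diameter of 1.6 nm exceeds the roughly 1.4 nm junctional pore.

2. Pilot it with and without P-gp, using knockouts or thorough inhibition. Divide the steady-state fetal-to-maternal plasma ratio without activity by the normal ratio to get R. At relative activity a, expect a fold change of R/[1 + a(R − 1)]. If R is near one, even substantial induction will be hard to see.

3. Infuse until successive sampling times show a plateau. The mouse starting point is 3 µg/h subcutaneously for 48 hours, which needs adjusting for rat clearance and tolerability. A single dose would mainly report transfer rate.

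4. Collect plasma from both dam and fetuses, since homogenates also reflect P-gp in fetal tissues. Aim to quantify 0.2 ng/mL, and remember that induction would push fetal levels down.

5. Determine unbound fractions by equilibrium dialysis in each group, at the same gestational age. Calculate the unbound ratio as total ratio × fetal unbound fraction/maternal unbound fraction. Otherwise, a steroid effect on plasma proteins could pass for a change in transport.

6. Measure labyrinth MDR1A and MDR1B protein, and test whether inhibition removes the treatment difference. An unbound ratio below one is insufficient evidence, because other transporters may contribute.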